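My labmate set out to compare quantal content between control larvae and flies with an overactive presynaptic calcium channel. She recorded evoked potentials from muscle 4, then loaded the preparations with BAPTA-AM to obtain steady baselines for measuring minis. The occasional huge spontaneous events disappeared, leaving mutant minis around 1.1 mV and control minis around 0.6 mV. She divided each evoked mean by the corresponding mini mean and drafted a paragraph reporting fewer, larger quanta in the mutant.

Dividing by minis once the giants are gone is the natural choice, but it could undercount mutant release by roughly 40%. Minis at hyperexcitable synapses can stay enlarged despite chelation or tetrodotoxin, probably through multivesicular release, although the evidence is indirect.

In fresh, untreated preparations, she should reduce calcium for each genotype independently until about four in five suprathreshold stimuli release nothing. Most successes will then be single vesicles. With about 100 successes, she should use the first evoked amplitude peak above failures as her divisor, also correcting for nonlinear summation. Only a persistently shifted peak would support larger quanta.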